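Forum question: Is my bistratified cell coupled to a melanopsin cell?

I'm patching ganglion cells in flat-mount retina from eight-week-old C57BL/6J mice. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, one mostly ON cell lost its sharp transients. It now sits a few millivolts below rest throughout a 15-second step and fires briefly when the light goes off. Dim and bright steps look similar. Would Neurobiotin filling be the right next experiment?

Best answer: Test for surviving OFF input first. Your cocktail can leave GluK1 kainate receptors partly active even after the transients vanish. Hyperpolarization that barely changes with brightness fits that explanation, whereas melanopsin produces slow depolarization that grows with intensity.

Add the GluK1 blocker ACET at 1 μM and repeat, comparing the final five seconds with baseline and examining the burst separately. If both largely disappear, but persist over equal time without ACET, suspect OFF leakage. Experience differs among labs, and population spiking may hide the effect, so let your own voltage traces decide.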